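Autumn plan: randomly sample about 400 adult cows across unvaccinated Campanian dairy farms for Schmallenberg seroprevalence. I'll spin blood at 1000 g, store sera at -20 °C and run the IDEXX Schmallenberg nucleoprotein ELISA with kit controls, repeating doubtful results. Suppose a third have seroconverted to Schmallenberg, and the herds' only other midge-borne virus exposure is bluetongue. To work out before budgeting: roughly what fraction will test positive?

The cows are unvaccinated and antibodies are long-lived, so positives should track past infection. The nucleoprotein can cross-react with antibodies to other Simbu viruses, such as Akabane or Shuni, but that requires exposure to them. These midge-borne viruses are excluded here, and bluetongue is an unrelated orbivirus whose antibodies will not inflate the count. Serum handling is routine, and the kit's few false positives and negatives should shift the total only slightly. Sampling error is roughly ±5 percentage points at 95% confidence, somewhat wider with clustering by farm. Budget for about one third testing positive, or roughly 130–135 of the 400 cows.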